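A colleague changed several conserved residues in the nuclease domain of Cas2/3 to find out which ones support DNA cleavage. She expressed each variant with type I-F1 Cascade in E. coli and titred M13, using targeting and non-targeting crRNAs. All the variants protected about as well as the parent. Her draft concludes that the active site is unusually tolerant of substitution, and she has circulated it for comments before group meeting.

Most people would first turn down Cas2/3 expression, suspecting that abundant enzyme hides a partial defect. That works only if protection depends on the enzyme. Here Cascade binding can account for the entire drop in M13 plaques, so a dead nuclease could resemble the parent at any dose.

She should withdraw the claim of tolerance and test the targeting crRNA alone, with Cas2/3, with Cascade, and with both. Full protection by Cascade would make her titres uninformative about the active site.

The variants should then be compared by transformation. She needs a multicopy plasmid containing the PAM and fully complementary target, plus a non-target counterpart. After plating dilutions with inducer and antibiotics for all plasmids, she should divide non-target transformation efficiency by target efficiency, in at least three independent experiments.

The essential reference is Cascade without Cas2/3, which lowers target transformation appreciably. Only interference above that level belongs to a variant, and the parent must clear it by well over the replicate variation. Because colonies are indirect evidence, the revised draft should also include cleavage assays with purified proteins.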